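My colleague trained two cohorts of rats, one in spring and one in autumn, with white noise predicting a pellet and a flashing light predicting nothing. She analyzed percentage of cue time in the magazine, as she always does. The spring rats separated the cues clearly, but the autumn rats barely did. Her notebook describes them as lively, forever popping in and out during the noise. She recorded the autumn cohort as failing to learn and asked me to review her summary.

Those brief visits during the noise may be the learning itself. Identically trained rats can discriminate through entries, time or latency, and cohorts can favor different measures.

Before declaring failure, she should report all three, reversing latency by subtracting it from cue duration. For each rat separately, she should z-score the trial values across both cues and all sessions, run principal component analysis, and orient the first component toward approach. She can then compare cues on that supplementary score too. A rat counts as a nonlearner only if every measure agrees.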